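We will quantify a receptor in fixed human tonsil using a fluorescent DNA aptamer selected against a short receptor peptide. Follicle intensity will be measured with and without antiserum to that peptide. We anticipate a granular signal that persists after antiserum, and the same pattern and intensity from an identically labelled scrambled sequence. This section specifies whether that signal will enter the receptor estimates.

Persistent granular signal matching the scrambled control will be classified as nonspecific. Persistence alone would be insufficient, since antiserum can leave an aptamer's site accessible, as is known for a PTEN peptide. For a sequence-dependent stain, we would therefore retain the probe and assay its binding to antibody-captured peptide. An equal stain from scrambled DNA, however, shows that the selected sequence is not responsible. We will accordingly omit that assay and exclude the granular signal from all estimates of receptor abundance.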